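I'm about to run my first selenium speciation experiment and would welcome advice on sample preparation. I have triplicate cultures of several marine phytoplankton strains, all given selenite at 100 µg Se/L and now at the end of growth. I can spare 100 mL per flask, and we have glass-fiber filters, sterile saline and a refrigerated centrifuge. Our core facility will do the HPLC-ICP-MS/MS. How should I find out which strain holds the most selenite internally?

Your saline needs one key addition, which is phosphate. Without it, you risk ranking the strains by how much selenite sticks to their exteriors. Phosphate appears to compete for those sites while leaving organic selenium mostly undisturbed.

Skip the filters, which can increase carryover severalfold, and harvest at 5,700 × g for 20 minutes. Make up a wash of 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mm sodium phosphate (that is, 25 mmol/L) at pH 7.5. Suspend each pellet in it, centrifuge at 3,800 × g for 10 minutes and discard the supernatant. Do three rounds, keeping everything at 4 °C, and finish in liquid nitrogen.

Few species have been checked, so test each strain using a pooled sample, crossing one to three rounds with the presence or absence of phosphate. Send the facility cell extracts, as selenium-free rinse liquid says little about what still clings to cells. You are aiming for a selenite plateau per cell alongside unchanged organic peaks. Add a round if there is no plateau. Describe your ranking as one of putative, wash-resistant selenite, since its location remains unproven.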